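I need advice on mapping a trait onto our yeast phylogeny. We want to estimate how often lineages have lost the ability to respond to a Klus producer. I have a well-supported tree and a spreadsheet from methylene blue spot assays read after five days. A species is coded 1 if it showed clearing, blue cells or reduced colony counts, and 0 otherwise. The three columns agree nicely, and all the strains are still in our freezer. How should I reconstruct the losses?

Most people would start by fitting a two-state model to that spreadsheet. However, your zeros mean only that nothing was killed or inhibited. The columns agree because they measure related outcomes. A species that survives and later forms a white, raised halo of elongated cells would be coded 0, potentially creating a false loss.

Revisit the zeros before fitting anything.

1. Spot the producer and its cured derivative on fresh lawns. Verify that the derivative lacks both the satellite RNA and killing activity.
2. Incubate until a known halo-forming pair develops its ring. Failing that, look every second day through day fourteen, an untested starting schedule.
3. Suspend cells from beside each spot and from distant lawn in buffered saline. With a counting chamber and a fixed shape criterion, calculate elongated cells divided by normal cells.
4. Recode species as responders when independent replicates show elongation specific to the producer. Treat unchecked zeros as missing.

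Then reconstruct overall responsiveness, keeping killing as a separate character. Nobody knows how widespread these halos are, so compare reconstructions before and after recoding.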